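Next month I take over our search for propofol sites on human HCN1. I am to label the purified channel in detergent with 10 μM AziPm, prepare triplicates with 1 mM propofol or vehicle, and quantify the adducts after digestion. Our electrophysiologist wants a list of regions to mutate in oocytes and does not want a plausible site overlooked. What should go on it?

I cannot list only what propofol protects. Protection works in HCN1's voltage sensor, but S6 labeling shows no clear decrease even with this excess, and structural and mutational evidence places a probable propofol site alongside it. Filtering would throw that lead away.

Whether the S6 adduct reflects propofol binding or just nearby probe sticking is unresolved, and I will say so. I will rank by protection, retain all reproducible adducts and advance unprotected ones that have independent support. If S6 is labeled, its neighboring pocket goes on the oocyte list.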